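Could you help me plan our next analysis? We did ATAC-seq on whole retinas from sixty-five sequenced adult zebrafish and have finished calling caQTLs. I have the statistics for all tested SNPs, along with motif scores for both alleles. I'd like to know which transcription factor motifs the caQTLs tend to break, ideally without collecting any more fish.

Use an existing single-cell ATAC atlas of adult zebrafish retina to define regions open in cones, rods, Müller glia and the rest. Inside each set, compare how often caQTLs and non-associated SNPs alter each motif, using Fisher's exact test corrected across motifs and sets. Both groups must come from that set, or its normal motif composition will masquerade as enrichment.

Run a retina-wide test too, though unrelated peaks can drown out a cone factor there. Gains aren't well established across tissues, so verify that each hit's regions open where its candidate factor is expressed.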